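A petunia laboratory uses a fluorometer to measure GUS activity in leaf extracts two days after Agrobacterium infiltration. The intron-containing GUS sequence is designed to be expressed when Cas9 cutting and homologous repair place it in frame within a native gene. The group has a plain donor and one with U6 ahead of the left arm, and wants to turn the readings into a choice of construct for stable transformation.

Reading equal signals as "promoters do not help" would overgeneralize. Activity is roughly baseline activity times a gain that depends on promoter placement. Dividing left-forward activity by promoterless activity therefore estimates only the left-forward gain. That can be one while the right-reverse gain is severalfold. So also place U6 outside the right arm, reading backward, and measure both ratios in at least three independent experiments. Choose the larger before trying another promoter class or the plain donor, which may yield no lines. Evidence is too sparse to assume the right always wins.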